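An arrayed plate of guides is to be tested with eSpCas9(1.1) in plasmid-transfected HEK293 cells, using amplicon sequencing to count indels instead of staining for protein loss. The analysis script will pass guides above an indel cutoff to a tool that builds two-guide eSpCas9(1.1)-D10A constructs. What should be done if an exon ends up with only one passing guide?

Reporting that the exon has no usable pair would be premature. The cutoff measures nuclease activity, and guides that fall below it can edit well with the D10A nickase and a partner. Changing the readout to sequencing does not alter that.

**Fix.** Restore the rejected guides, including any with 21-nt spacers, provided they are expressed and their targets and PAMs are present. Combine the passing guide with each one on the opposite strand that gives outward-facing PAMs within roughly 100 bp. Transfect these combinations with the nickase and sequence across both sites.

**Check.** Using equal total DNA, run the rejected guide with nuclease, both guides separately with nickase, a non-targeting well and an established pair. Accept a combination whose editing clearly exceeds both single nicks and the rejected guide's nuclease value.

**If nothing passes.** Failure of the established pair means the assay needs attention first. Otherwise, change the partner or try Sniper-Cas9-D10A or ordinary D10A, leaving redesign until last. Set the script to choose constructs by their measured paired editing.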